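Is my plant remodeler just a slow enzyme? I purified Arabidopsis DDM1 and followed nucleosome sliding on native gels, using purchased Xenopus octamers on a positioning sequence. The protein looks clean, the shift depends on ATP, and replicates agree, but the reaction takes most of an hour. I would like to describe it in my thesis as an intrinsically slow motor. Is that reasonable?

So far you can only call it slow on frog nucleosomes. The species supplying the histones can matter enormously: yeast INO80 loses well over tenfold in speed on Xenopus histones, yet looks properly regulated. That is a single enzyme on artificial DNA and may not carry over to DDM1, but you can find out directly.

Reconstitute a little nucleosome with four Arabidopsis histones on exactly your current DNA. Assay the two substrates together with enzyme saturating and in excess. Try 40 nM against 10 nM nucleosomes, and raise the enzyme to verify saturation. Should one finish before you can sample it, lower the temperature or ATP equally for both. Fit the shifted fraction as y = p + (y0 − p)exp(−kt), which starts at y0 and approaches p with rate constant k.

Similar constants would support your description under these conditions. If plant histones are faster, adopt them, including for any structural work, and swap H2A–H2B, H3 and H4 individually to see whether their effects multiply to explain the gap.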